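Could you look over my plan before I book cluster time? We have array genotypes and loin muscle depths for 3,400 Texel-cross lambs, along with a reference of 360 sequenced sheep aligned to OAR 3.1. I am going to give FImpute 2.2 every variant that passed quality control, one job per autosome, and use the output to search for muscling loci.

Drop chromosome 10's 70–74 Mb from the reference, lamb and map files first, and renumber the markers. Sequence variants are crowded there and array markers scarce, a combination that can crash the whole chromosome despite quality control. Support for this is limited and panels differ, so count both per megabase across your genome and compare with chromosome medians. Should another job abort, delete its most lopsided block and retry. Label similar blocks that do run as unreliable, since they tend to impute badly, and describe deleted intervals as untested.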